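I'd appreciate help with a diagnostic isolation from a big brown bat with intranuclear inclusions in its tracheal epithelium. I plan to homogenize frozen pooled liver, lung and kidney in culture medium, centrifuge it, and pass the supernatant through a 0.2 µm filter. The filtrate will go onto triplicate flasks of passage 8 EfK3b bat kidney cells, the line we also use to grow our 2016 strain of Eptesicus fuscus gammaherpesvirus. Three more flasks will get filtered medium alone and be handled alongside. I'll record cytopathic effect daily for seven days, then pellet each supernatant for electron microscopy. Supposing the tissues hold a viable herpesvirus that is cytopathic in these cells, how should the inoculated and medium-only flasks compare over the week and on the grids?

Let's follow what reaches each flask. Both sets get the same cells, medium and handling, and only one gets tissue filtrate. Herpesvirions are close to the 0.2 µm pore size, so we will lose some in the filter. We would have to lose nearly all of them to prevent isolation, though, and because survivors multiply, a delay is likelier than a failure.

Could we simply recover the 2016 strain? If it were in the cell stock or shared medium, we would expect it in the medium-only flasks too. To fool us, it would have to enter the tissue preparation or only the inoculated flasks. That is possible, but unlikely with clean cells and separate handling, and sharing a cell line does not itself imply infection. Electron microscopy cannot distinguish strains, so we would compare sequences before naming a new isolate.

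We might also see toxicity from the homogenate. That usually appears within a day, affects the monolayer diffusely and fades on passage, whereas infection spreads from foci.

So we should expect the inoculated flasks to develop foci of rounded, refractile cells over several days, progressing to detachment, while the medium-only monolayers stay intact. Their pellets should show icosahedral capsids of roughly 100–125 nm, some enveloped, while control grids show only debris and vesicles. If the effect is slight at day seven, we passage once more before expecting many particles. That contrast supports isolation from the tissues, with PCR of the original homogenate and sequencing to establish identity.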